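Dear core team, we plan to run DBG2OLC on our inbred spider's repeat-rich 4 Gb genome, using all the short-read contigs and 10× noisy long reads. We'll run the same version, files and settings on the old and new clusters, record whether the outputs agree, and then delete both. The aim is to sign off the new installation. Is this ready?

Your request resembles a risky one, because unscreened sequences will guide the joining of others. Guides that match many places can suggest false connections. In DBG2OLC, collapsed repeats probably do this, and the assembly can come out shorter and more fragmented. For a genome you meant to keep, we would plot depth against length and retain only single-copy contigs above about 300 bp.

However, that harm matters only if the answer depends on assembly quality. Yours depends on agreement between two machines. Both receive the same misleading contigs, so a fragmented assembly serves your comparison too.

Go ahead with the complete contig file. Copy the inputs across, use the same command on each cluster, and compare the outputs as planned. There's no need to filter anything for this job.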